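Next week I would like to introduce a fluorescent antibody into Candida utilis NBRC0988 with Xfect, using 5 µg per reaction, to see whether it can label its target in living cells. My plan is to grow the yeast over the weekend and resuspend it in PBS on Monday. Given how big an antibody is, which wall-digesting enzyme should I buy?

Keep the cells intact, and use a fresh culture below OD600 1 in 10 mM MES, pH 6.0, without salt. Xfect carries even tetrameric β-galactosidase, which is larger than your antibody, across this yeast's wall. The standard PBS procedure sacrifices over half of that enzyme's total signal, and antibody delivery also benefits from MES.

Complex your 5 µg with Xfect for 30 minutes, expose the cells for an hour at 30°C, then wash. Include an antibody-only control and check localization, because some cargo remains outside. Spend the money on MES.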